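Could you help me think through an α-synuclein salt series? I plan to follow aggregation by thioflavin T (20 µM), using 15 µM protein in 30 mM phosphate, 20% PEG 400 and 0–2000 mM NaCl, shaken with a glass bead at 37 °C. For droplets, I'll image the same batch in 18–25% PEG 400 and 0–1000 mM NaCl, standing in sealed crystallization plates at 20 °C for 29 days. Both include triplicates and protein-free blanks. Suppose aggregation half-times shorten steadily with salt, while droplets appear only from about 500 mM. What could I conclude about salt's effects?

If I follow a molecule in the shaken well, it repeatedly meets the air interface and bead, nucleates, and joins fibrils that keep breaking. Salt screens its acidic tail, making association easier. In the still drop, the same screening helps, but droplets appear only once a solubility boundary is crossed.

Could temperature and shaking create the contrast? They could move that boundary and will greatly change aggregation rates. However, each salt series holds them constant, so they would have to reverse salt's effect to overturn either trend, which seems unlikely. A smoothly changing rate alongside a phase threshold is also expected under identical conditions.

I also wonder what the molecule becomes over 29 days. It may sit in a slowly concentrating drop or join a gel, so I'd trust early, fusing droplets most. The blanks cover separation of PEG and salt alone.

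I'd conclude that salt promotes both aggregation and droplet formation under their respective conditions, consistent with charge screening, with droplets requiring roughly 500 mM in the plates. I wouldn't transfer that threshold to the shaken wells or infer whether droplets lie on the route to fibrils. That would need imaging of the 15 µM, 37 °C reactions during their lag phase.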